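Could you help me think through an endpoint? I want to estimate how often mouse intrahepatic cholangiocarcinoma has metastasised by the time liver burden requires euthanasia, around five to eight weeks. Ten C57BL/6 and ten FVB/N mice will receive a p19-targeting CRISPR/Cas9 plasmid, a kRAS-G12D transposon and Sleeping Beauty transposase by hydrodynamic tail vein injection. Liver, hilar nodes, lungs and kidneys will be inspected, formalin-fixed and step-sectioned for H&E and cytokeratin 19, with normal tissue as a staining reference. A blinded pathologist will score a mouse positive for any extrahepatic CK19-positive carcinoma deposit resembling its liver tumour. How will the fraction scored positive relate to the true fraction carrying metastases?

The score could run high if plasmid escaping the liver started independent tumours elsewhere. Hydrodynamic injection does deliver a little DNA to lung and kidney, and a KRAS-driven lung primary could express CK19. However, expression in those organs is typically orders of magnitude below that in liver. A cell would also need both transposon integration and p19 disruption, then grow within eight weeks into something resembling the liver carcinoma. To shift your result, this would have to happen in one or more otherwise metastasis-free mice out of twenty, which is unlikely. Lung primaries also usually have a recognisable alveolar or papillary pattern, and TTF-1 staining can help with a doubtful lesion.

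In the other direction, step sections can miss tiny deposits, and poorly differentiated ones may lose CK19. A mouse needs only one detected deposit to count, though, and you are sampling the likeliest sites. Misclassification should therefore mostly affect animals whose only spread is a few small clusters, or lies outside the organs collected. With steps of roughly 200 μm, deposits larger than that should be intercepted, while isolated cells often will not be.

I would expect the scored fraction to be a reasonable estimate of the fraction carrying established metastases, erring somewhat low if you include the smallest micrometastases. Appreciable inflation by independent primaries is unlikely. Go ahead, and report it for each strain as histologically detectable metastasis at the humane endpoint, giving the section interval and time to euthanasia.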